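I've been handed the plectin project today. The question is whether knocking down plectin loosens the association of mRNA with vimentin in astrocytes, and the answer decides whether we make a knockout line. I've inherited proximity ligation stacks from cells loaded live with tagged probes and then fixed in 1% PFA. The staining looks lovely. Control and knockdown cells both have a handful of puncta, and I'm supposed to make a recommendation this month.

I can't call this a negative yet. PFA can suppress vimentin ligation signal while sparing the staining, leaving me little room to see a decrease. Cytoskeletal buffer wouldn't help. My probes hybridize before fixation, so I should cater to vimentin with cold methanol for 10 minutes, then acetone for 2. Probe signal ought to survive. I don't know the gain for our antibody, so I'll compare both preparations by puncta per probe volume, with untagged-probe and acrylamide controls. Then I'll redo the knockdown using whichever gives more specific signal and keeps the RNA and filaments.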